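Dear Amara,

A measurement runs high when something besides its target feeds the signal. Chemists meet this when they lay silicone sheets in tissue to absorb pollutants. Fat soaks in too, bringing its own pollutant load. Uptake differs among organs, possibly because their fats differ in kind, so one shared correction distorts the comparison. Keep that in mind as we turn to your proposal.

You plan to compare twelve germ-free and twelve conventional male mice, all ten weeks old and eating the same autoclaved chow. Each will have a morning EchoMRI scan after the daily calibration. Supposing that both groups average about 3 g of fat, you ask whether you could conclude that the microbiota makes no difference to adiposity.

Your groups differ in what else goes into the scanner. Whenever extra material registers as the target, the group carrying more of it gets more undeserved credit. Your counterpart to the oil in the silicone is the content of the caecum, an organ weighing about 3 g when full in germ-free mice and 0.5 g in conventional ones. Equal readings could therefore conceal leaner germ-free animals, and your conclusion would not follow.

The chemists can correct each sheet from its weight gain, but you have no such formula. EchoMRI scores the enlarged caecum as fat erratically, so even absolute grams are unreliable. Subtracting caecal mass from body weight leaves the fat reading wrong, and rescanning without the caecum can raise readings in conventional mice.

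Make dissected fat your primary outcome. Have one person weigh each mouse and remove and weigh its caecum. A second, blind to group and caecal size, should then weigh the interscapular brown, inguinal and visceral depots, cut to fixed boundaries. Base your conclusion on those weights.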